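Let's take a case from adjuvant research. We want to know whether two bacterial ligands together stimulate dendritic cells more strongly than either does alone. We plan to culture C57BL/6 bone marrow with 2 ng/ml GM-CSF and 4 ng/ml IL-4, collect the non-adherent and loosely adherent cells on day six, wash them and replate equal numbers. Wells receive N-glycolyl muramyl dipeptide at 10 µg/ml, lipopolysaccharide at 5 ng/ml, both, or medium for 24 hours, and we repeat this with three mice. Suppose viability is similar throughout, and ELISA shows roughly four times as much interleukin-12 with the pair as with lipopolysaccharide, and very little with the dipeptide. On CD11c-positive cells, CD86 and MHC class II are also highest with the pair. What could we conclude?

Your two readouts see different things. The ELISA collects interleukin-12 from everything in the well, while flow cytometry reports on individual CD11c-positive cells. That matters because day-six marrow cultures are mixed, with some granulocytes and macrophage-like cells alongside the dendritic cells, and some of those macrophages also express CD11c.

Could these other cells account for the result? Every well starts with equal numbers from the same preparation, and viability stays similar, so differing composition is an unlikely source of a fourfold gap. Contaminants would have to supply most of the extra cytokine while the dendritic cells remained indifferent to the combination. Yet you have left the firmly adherent macrophages behind, granulocytes are comparatively poor sources of interleukin-12, and dendritic cells have both NOD2 and TLR4. The rise in CD86 and MHC class II within the CD11c gate independently points the same way. Other cells may contribute, but they are unlikely to overturn the comparison, and you would need sorting only to claim a direct action on a particular subset.

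I would also consider whether the pair merely adds two separate responses, or whether the dipeptide brings extra endotoxin with it. The dipeptide alone gives very little, so addition predicts about the lipopolysaccharide value. Enough endotoxin to quadruple the response to 5 ng/ml would also have shown up clearly in the dipeptide-only wells.

You can conclude that, at these doses, the two ligands together stimulate your bone marrow-derived dendritic cell cultures more strongly than either alone. The interleukin-12 response is well above additive, consistent with synergy between NOD2 and TLR4, and the CD11c-positive cells have a more mature phenotype. State whether the ELISA detects p40 or p70, since only p70 is the active heterodimer. Whether this improves T cell priming is the next experiment.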